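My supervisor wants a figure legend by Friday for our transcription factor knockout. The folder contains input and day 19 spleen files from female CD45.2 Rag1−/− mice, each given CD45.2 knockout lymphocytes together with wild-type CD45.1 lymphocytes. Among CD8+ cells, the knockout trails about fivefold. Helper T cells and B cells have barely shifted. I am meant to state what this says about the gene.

Most people would normalize to input and write "CD8-specific defect." But normal CD45.2 CD8+ cells can also trail two- to tenfold here, with the other lineages unmoved. Evidence for that is limited, so I need our own baseline.

I will request a repeat that tests knockout and wild-type CD45.2 littermates against one CD45.1 preparation, matching hosts, sex, dose and timing. Each recipient's CD8+ score will be the log2 fold change in CD45.2/CD45.1, and the difference between group means will estimate the gene's contribution. Friday's legend must say that the skew is confounded with congenic background.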